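## More tag reads can mean more false doublets

When pooled single cells are assigned to samples by barcode tags, deeper tag sequencing can make the calls worse. Past an optimal depth, HTODemux and GMM-Demux increasingly label single cells as doublets. Sequencing more to be safe then costs both money and good cells.

This happens with CellPlex lipid tags on lung tumour cells. In any tagged pool, suspect it when called doublets keep rising with added reads or exceed the rate estimated from genotypes.

Reads cannot change which droplets held two cells, so the rise is technical. One possible explanation is that these callers judge each tag separately, and depth turns background into a second positive tag. Alternatively, untuned thresholds may fail only in libraries with high background.

## Use demux_tags or deMULTIplex2

Use CellBouncer's demux_tags or deMULTIplex2, which are among the most accurate across depths, although deMULTIplex2 is no better than other callers at catching true doublets. For very sparse counts, demux_tags has a small edge.

Do not treat hashedDrops and hashSolo as equally safe. Default hashedDrops often trails HTODemux and GMM-Demux, and can leave nearly all singlets unassigned in noisy data. Setting confident.min=0.5 recovers singlets but, like hashSolo, can pass over half of true doublets as singlets.

## Check the doublet rate before resequencing

Run your caller and one recommended caller on the same barcodes at 1%, 10%, 50% and 100% of your tag reads, looking for a doublet fraction that keeps climbing while the other levels off. Compare with donor genotypes where possible, and confirm that the alternative neither misses doublets nor leaves excess cells unassigned.

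Without genotypes, estimate the fraction as D × (1 − Σp²), where p is each sample's share and D is about 0.8% per 1,000 recovered cells on standard 10x chips, or 0.4% on high-throughput chips. True rates can be more than twice this estimate, so exceeding it does not by itself show overcalling.

If you must keep an overcalling program, first try thinning counts or tightening its threshold, then check whether that worked.

## Deciding on depth for your pool

Depth does not harm every caller, and HTODemux and GMM-Demux come close to the best on some libraries. Most callers perform well from about 100 tag counts per cell, though noisy libraries may benefit from more. That figure and the overcalling may each differ with tissue, pool size or tag chemistry, so check other set-ups too, including antibody hashing.

If your caller overcalls, switch to one that passes the check. Add reads only if assignments are still improving at full depth.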